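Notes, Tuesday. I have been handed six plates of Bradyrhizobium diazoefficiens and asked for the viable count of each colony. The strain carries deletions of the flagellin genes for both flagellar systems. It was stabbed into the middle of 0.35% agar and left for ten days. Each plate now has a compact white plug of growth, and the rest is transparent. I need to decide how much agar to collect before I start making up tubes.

My first question is whether cutting around the visible growth would leave many cells behind. With a swimming strain in agar this soft, it could. Motile cells can travel ahead of the visible front, leaving around 10⁷ CFU/ml in clear agar a few millimetres out.

But this strain cannot make either kind of flagellar filament, so it cannot swim ahead. The compact growth fits that. I can take what I see as the colony and skip a survey of the surrounding agar.

I will remove each colony through the full agar depth, with a millimetre or so to spare, and make it up to 2 ml with sterile diluent. I will vortex for 30 seconds, shake for 10 minutes and vortex again to free the cells. Then I will dilute tenfold down to 10⁻⁷ and plate three 20 µl drops per dilution.

After about five days, CFU per colony will be the mean drop count divided by (0.02 ml × dilution), multiplied by 2 ml. I will report the six values and their mean.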